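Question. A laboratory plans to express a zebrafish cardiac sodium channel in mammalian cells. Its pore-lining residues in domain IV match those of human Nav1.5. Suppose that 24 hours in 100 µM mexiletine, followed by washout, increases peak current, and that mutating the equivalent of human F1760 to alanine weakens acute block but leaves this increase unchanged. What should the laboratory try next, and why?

Model answer. Two actions of one drug, on very different timescales, are being tested with the same substitution. A substitution removes one contact, and leaves the rest of a pocket available. If the slower action involves another conformation, the ligand may be held by neighbouring residues instead.

The weakened block therefore shows only that the phenylalanine matters for block. Concluding that enhancement arises outside the local anesthetic region could wrongly exclude the true site.

Which neighbour to try comes from knowledge of human Nav1.5. There, enhancement by mexiletine withstands F1760A but vanishes with Y1767A, making the tyrosine the better first target. It probably contacts the drug in a conformation adopted during trafficking. Conservation makes the same arrangement plausible in the fish, but does not establish it.

The laboratory should mutate the corresponding tyrosine to alanine. Mutant and wild-type transfections should each be divided between drug and vehicle for 24 hours, washed, and recorded from a potential giving full availability. A treated-to-vehicle current density ratio near one in the mutant, with a significant construct-by-treatment interaction, would support a requirement for this region, although altered folding or gating could also explain it.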